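A lung biologist would naturally assume that the medium giving the strongest maturation markers supplies the most usable cells. Yet withdrawing growth signals while adding a differentiation drug can leave organoids unhealthy and hard to separate into living cells. The reason is unknown.

Yeast geneticists meet a similar limit when nicking DNA beside repeated genes to multiply them. Two powerful nicks can underperform an unequal pair, possibly because coincident breaks obstruct repair. Both show useful output falling at maximum pressure.

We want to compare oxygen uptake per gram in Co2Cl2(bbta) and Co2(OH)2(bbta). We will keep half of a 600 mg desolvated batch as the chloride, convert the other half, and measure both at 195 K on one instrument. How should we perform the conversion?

This also involves setting a treatment's intensity, where the fiercest option may spoil what it transforms.

- Concentrated hydroxide matches the harsh medium or paired strong nicks.
- Chloride loss matches the reassuring markers.
- Intact, exchanged framework matches live cells or added copies.

KOH has precedent but can leave significant Co(OH)2, probably through loss of cobalt from the linker. This dead weight would understate hydroxide's benefit.

Treat the 300 mg with 300 mL of 1 M aqueous ammonia for 24 hours at room temperature, and repeat twice with fresh solution. Wash with water for three days before activation. The impurity is not seen consistently between laboratories, so check by diffraction and carbon and nitrogen analysis, as well as measuring chlorine.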